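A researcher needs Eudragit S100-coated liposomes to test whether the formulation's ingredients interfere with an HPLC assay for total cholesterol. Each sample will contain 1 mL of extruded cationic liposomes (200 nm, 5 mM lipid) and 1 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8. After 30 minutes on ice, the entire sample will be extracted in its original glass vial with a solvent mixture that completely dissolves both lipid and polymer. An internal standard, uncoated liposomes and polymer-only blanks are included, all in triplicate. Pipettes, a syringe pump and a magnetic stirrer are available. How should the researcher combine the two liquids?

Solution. Start with what the measurement requires. Each vial must contain known amounts of lipid and polymer so that any change in the cholesterol result can be attributed to the ingredients. The method of addition matters only if it changes what reaches the column.

First, consider aggregation. S100 is a methacrylic acid and methyl methacrylate copolymer that is negatively charged at pH 8, so it can bridge cationic liposomes into clumps. Addition rate and stirring could therefore affect particle size and coating uniformity. Here, however, the entire sample is dissolved in its original vial. Clumps, evenly coated vesicles and material stuck to the glass all yield the same extract, and no aliquot is taken while the sample is uneven.

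Second, consider whether the acidic polymer could precipitate on mixing. Its 2.5 mg carries roughly 8 micromoles of carboxyl groups, already largely ionised, alongside 100 micromoles of phosphate. Twofold dilution should leave it soluble unless the liposomes are in a strong acidic buffer, and even then the extraction would recover it. Thirty minutes on ice gives cholesterol little opportunity to react either way.

Third, commercial S100 contains a little residual surfactant and monomer from manufacture. A few tenths of a percent amounts to micrograms, against 5 micromoles, or several milligrams, of lipid. Those residues enter the vial in the same quantity however the liquids meet. Any peak they produce will appear in the polymer-only blanks, while the uncoated liposomes and internal standard will reveal altered recovery. Such interference is exactly what the experiment is meant to detect.

None of these gives the syringe pump or stirrer an advantage, and tubing or a stir bar only adds surfaces on which to lose material. The researcher should pipette 1 mL of S100 solution directly into 1 mL of liposomes in the extraction vial, cap it, swirl briefly and put it on ice. It is very unlikely that more elaborate mixing would change the result.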